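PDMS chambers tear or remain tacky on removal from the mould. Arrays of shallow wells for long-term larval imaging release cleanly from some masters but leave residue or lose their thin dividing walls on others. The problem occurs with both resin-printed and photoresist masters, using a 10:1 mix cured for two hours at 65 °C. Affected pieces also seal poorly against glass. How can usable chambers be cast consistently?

The likeliest cause is incomplete curing, compounded by adhesion to the master. Printed resins can inhibit the platinum catalyst, while untreated photoresist masters grip thin walls that are still weak after two hours at 65 °C.

1. Cure some of the same mix in a clean dish alongside the masters. If that is tacky too, suspect mixing, old reagents or oven temperature. Tackiness only against the master indicates inhibition, while firm but torn PDMS indicates adhesion or geometry.

2. Weigh the 10:1 mix, stir for three to five minutes, and degas after pouring until the fine features are free of bubbles. Avoid latex gloves, which inhibit curing.

3. Wash printed masters in fresh isopropanol, dry, UV cure thoroughly, and bake for 24 to 48 hours at 60 to 80 °C, within the resin's tolerance. Hard bake SU-8 masters at about 150 °C for 15 to 30 minutes, heating and cooling slowly. Skip that bake for positive resists, which reflow.

4. Remove any residue, briefly plasma treat the masters, and expose them to fluorinated trichlorosilane vapour for an hour in a desiccator inside a fume hood.

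5. Cast 3 to 5 mm thick and cure overnight at 65 °C. Cool fully, cut around the array, and peel slowly with a little ethanol at the edge. If walls still tear, make them at least as wide as they are tall.

6. Clean the chamber face with tape and press it onto clean glass. If fully cured pieces from printed masters still leak, the surface is probably too rough, so clamp them or use a photoresist master. Plasma bonding gives a permanent seal, but also needs a smooth face.

If a resin keeps inhibiting the cure, coat it with parylene or switch to SU-8 on silicon. Before a long experiment, soak the chambers overnight in buffer to limit drying, and confirm that a few larvae develop on schedule in them.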